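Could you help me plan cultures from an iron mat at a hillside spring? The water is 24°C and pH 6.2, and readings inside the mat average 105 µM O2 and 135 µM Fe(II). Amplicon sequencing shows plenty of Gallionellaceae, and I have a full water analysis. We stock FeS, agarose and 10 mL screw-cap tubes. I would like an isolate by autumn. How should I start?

Build the tube so that cells land in your spring's chemistry. Semisolid overlays supply too little oxygen and iron, while liquid over a flat plug lets cells sink with their oxides onto almost anoxic FeS. Give them an FeS-free shelf.

Match your medium's Na, K, Mg, Ca, pH and alkalinity to the spring, adding 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. Set 1–2 mL of sterile medium with 0.5% agarose in each tube. Autoclave a 1:1 mixture of FeS suspension and medium with 1.3% agarose, then set 0.5–0.8 mL on one side at 45°, leaving some base exposed. Add 4 mL of liquid medium under air.

Follow shelf O2 and Fe(II) in blanks for two weeks, adjusting plug size or liquid depth toward your readings. Then inoculate 100 µL of 10^-4 to 10^-6 dilutions and incubate in darkness at 24°C for 14 days. Screen shelf precipitates by qPCR, run the best through three or four dilution series to 10^-7, and check purity. Few sites have been tested, so compare your isolate with your amplicons.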